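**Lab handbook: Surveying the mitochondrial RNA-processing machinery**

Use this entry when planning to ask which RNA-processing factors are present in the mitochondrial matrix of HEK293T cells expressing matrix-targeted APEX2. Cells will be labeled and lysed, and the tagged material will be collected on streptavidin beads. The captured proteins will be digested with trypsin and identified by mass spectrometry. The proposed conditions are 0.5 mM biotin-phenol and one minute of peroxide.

APEX2 makes short-lived radicals that tag nearby molecules, and the right recipe depends on which molecules are collected. When RNA is collected from human cells, 0.5 mM probe limits yield, and 5 mM biotin-aniline with a 10-second pulse recovers more. Here the captured molecules are proteins, for which the standard biotin-phenol recipe was developed. The amount of RNA tagged has no bearing on the measurement.

1. **Grow the cells to about 90% confluence, including the usual no-peroxide dishes.** These reveal naturally biotinylated proteins and those that stick to beads.
2. **Add 0.5 mM biotin-phenol for 30 minutes at 37°C.** This gives the probe time to reach the matrix.
3. **Apply 1 mM hydrogen peroxide for one minute.** The resulting radicals attach to neighboring proteins, chiefly at tyrosines.
4. **Rinse three times with 10 mM sodium ascorbate, 10 mM sodium azide and 5 mM Trolox.** This stops the reaction before compartments are mixed.
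5. **Lyse in RIPA buffer with quenchers and protease inhibitors, and spin out debris.** This releases the proteins while preventing further tagging and limiting degradation.
6. **Rotate the lysate with streptavidin beads for an hour.** The beads retain the biotinylated proteins.
7. **Wash with detergent, high-salt and urea buffers, finishing in detergent-free buffer.** The stringent washes remove untagged partners, and the last rinses clear detergent that would interfere with mass spectrometry.
8. **Reduce, alkylate, digest with trypsin and desalt.** This produces clean peptides for identification.
9. **Run the samples and compare them with the no-peroxide controls.** Enriched RNA-processing factors make up the matrix list.

Carry out the survey as proposed, with 0.5 mM biotin-phenol and one minute of peroxide.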